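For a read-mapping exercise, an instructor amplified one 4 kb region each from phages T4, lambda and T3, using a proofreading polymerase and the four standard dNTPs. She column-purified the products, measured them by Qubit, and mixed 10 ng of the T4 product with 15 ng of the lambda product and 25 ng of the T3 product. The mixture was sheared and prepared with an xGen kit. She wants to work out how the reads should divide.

The usual calculation equates read share with Qubit mass share, and its weakness is the assumption that every DNA lights up the dye equally. Native T4 DNA, with glucose attached to its hydroxymethylated cytosines, apparently reads about threefold low. A small portion of it then yields around two to three and a half times the intended share after single-stranded ligation. Severe dropout belongs to multiple displacement amplification.

Here the material is PCR product made from standard nucleotides. Copying preserves the T4 sequence without its modifications, and leftover template is negligible, so the assumption holds.

The prediction follows in three steps. Fluorescence is proportional to mass, with essentially the same constant for all three products. Shearing turns that mass into a proportional number of fragments. Sequencing then samples those fragments about evenly. The constants cancel, leaving each share equal to its Qubit mass divided by the summed masses.

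She should expect 10/50, or 20%, from the T4 product, 30% from lambda and 50% from T3, and compare her counts directly with those figures.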